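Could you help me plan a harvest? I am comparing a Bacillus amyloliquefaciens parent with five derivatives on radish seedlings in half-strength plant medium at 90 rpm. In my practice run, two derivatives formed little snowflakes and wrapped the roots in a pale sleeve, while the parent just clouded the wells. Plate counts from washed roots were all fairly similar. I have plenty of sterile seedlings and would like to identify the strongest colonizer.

Those sleeves are probably biofilm that washing pulls off, so similar counts could conceal a winner.

1. Colonize twelve seedlings per strain, plus photographic spares, for 48 hours.
2. Dip each gently twice. Leave lingering snowflakes, since further washing worsens the undercount.
3. Photograph the spares undisturbed and again after dipping.
4. Disperse and plate bacteria from six roots.
5. Give each of the other six fresh medium and a sterile seedling. Shake for 48 hours, then dip and count that new root.

If the assays disagree and the sleeves largely detach, favor the best spreader.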